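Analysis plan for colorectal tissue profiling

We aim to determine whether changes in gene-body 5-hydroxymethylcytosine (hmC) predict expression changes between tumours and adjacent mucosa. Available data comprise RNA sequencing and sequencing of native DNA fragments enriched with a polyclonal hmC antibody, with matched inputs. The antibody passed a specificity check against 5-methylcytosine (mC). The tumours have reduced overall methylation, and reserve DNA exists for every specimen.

Antibody recovery of hmC from duplex DNA can depend on the cytosine across the CpG. Binding may be strong for hmC/mC and hmC/hmC but almost absent for hmC/C, even with excess antibody. A tumour that loses mC opposite its hmC could thus appear to lose hmC itself. Because methylation also relates to expression, this could create the association we seek. Passing the mC check offers no protection, as mC may support recognition without attracting the antibody alone.

First, we will generate the primary measurements from denatured reserve DNA. Adapter-ligated fragments will be heated to separate the strands, snap-cooled and immunoprecipitated, with input and IgG controls. This removes the partner's influence, so we will draw no conclusions about pairing from these libraries.

Second, we will characterize the original antibody lot, since support for the effect extends only to one polyclonal and short synthetic probes. Otherwise identical single-CpG duplexes will carry C/C, mC/mC, hmC/C, hmC/mC or hmC/hmC. Extra unlabelled strand will ensure that the labelled strand is paired, and single-stranded hmC will serve as the positive control. Reactions will contain approximately 0.75 nM probe, a few micromolar nonspecific duplex, and antibody initially diluted 1:100 and 1:200. After a night at 4°C, they will be separated by cold native electrophoresis.

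Third, we will plot shifted/(shifted + free) across an antibody titration. Greater binding to hmC/mC than to hmC/C, without appreciable mC/mC binding, will count as partner dependence. In that event, the native profiles will be excluded as measures of total hmC. We will not apply a global correction, because the mixture of partners can vary by gene and specimen.

Finally, for genes enriched above IgG in either tissue, we will regress within-patient expression changes on changes in input-normalized signal from denatured DNA. Associations found only in the native profiles will be reported as unconfirmed and possibly driven by opposite-strand methylation.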